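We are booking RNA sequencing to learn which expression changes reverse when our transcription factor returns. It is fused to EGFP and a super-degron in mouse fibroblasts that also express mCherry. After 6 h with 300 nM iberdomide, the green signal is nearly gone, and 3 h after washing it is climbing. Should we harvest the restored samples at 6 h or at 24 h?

Revisit the dose before booking either. After 300 nM, tagged EGFP typically rebounds at 3 h and then falls by 6 h despite rewashing, so your "restored" samples could be depleted.

Try 10 nM for 6 h. Even with ordinary mouse cereblon, it works almost as fast, and EGFP regains about 70% of baseline within 3 h and keeps it overnight. Your fusion may behave differently, so compare it with washed vehicle controls at 0, 3, 6 and 24 h after washout. If depletion suffices and recovery holds, harvest at 24 h, giving transcripts longer to respond.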